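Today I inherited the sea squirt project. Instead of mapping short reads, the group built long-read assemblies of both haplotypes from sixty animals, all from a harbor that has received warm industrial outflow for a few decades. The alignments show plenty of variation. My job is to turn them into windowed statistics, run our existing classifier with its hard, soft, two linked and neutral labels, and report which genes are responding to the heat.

I should retrain with nine classes before scanning, adding partial hard sweeps, partial soft sweeps and the regions linked to each. Selection this recent may have left alleles well short of fixation, which our model has never seen. It would put most such hard sweeps under linked and hardly any under soft, however well centered they were, probably because they look like the shoulders of fixed sweeps. Better assemblies cannot supply a missing label.

I will simulate about 2,000 regions per class under the harbor population's history, stopping partial sweeps uniformly between 0.20 and 0.99. Selection goes in the middle of 11 subwindows, or a random flank for linked classes. After applying our alignment masks and polarization error, I will train a convolutional network on our usual statistics plus iHS and SAFE summaries, normalized across subwindows.

I expect to get most partial hard sweeps back without sacrificing much on the old classes. Experience elsewhere is mixed, so I will compare old and new models on withheld simulations, broken down by sweep type and position.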